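Anyone tracing brain pathways would assume that distant destinations light up last. Yet after a tiny injection of manganese into mouse cortex, even the brainstem can brighten on MRI within hours and dim by the next day, probably because removal outruns a dwindling supply. A next-day scan understates the connection.

The difficulty reaches well beyond brains. Whenever a response rises and subsides, a small late signal may mean either that little happened or that it happened early.

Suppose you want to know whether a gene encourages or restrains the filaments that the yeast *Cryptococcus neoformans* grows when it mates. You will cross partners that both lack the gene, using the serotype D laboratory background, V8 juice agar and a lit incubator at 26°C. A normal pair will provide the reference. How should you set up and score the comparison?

Mixing the partners starts a clock, as the injection does, and the customary look at the fringe around a dense spot, days later, is the next-day scan. A mutant that has lost a mating repressor can filament by about 8 hours yet end up with the thinner fringe, probably because its response also finishes sooner. You would mistake a brake for an accelerator. Results vary among laboratories, so test for this in your own strains.

The remedy includes something brain imaging could not tell you: where you look matters too. Dilute equal mixtures to matched cell counts, and spread them over slides thinly coated with V8 agar. Keep them moist, with ordinary spots alongside. Look at about 8–9 hours, when the normal pair has barely begun, then at 18 and 44 hours, counting filaments per cell or microcolony in the sparse interior. An earlier start with more interior filaments indicates that the missing gene is a repressor, however meagre the eventual fringe.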